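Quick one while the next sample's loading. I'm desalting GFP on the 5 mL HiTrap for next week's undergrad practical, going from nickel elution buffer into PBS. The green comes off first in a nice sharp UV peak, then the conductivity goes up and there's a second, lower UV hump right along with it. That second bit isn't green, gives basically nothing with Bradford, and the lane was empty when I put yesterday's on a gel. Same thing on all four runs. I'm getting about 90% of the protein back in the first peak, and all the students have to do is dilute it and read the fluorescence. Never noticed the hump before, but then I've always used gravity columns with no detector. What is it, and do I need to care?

It's almost certainly imidazole from your nickel elution buffer, and you don't need to care. The column is doing exactly what it should.

GFP is too big to enter the beads, so it comes off first, while imidazole and salt take the long way through and emerge together. That's why the hump tracks the conductivity. At the few hundred millimolar used for elution, imidazole gives a noticeable signal at 280 nm, largely from trace impurities, but it won't give a gel band or much Bradford colour. It came off your gravity columns too, with no detector to show it.

With 90% recovery, I'd carry on as you are:

1. Keep each load at or below 1.5 mL, and stop collecting as the conductivity starts to rise. A little imidazole carryover won't affect the students' readings.
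2. Let the conductivity return to the PBS baseline before the next injection.
3. Pool the green peaks so everyone gets the same stock, and keep it at 4 °C in the dark, where it will be fine until next week.

Before the class, try the students' dilution on the instrument they'll use, so you know it reads on scale.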